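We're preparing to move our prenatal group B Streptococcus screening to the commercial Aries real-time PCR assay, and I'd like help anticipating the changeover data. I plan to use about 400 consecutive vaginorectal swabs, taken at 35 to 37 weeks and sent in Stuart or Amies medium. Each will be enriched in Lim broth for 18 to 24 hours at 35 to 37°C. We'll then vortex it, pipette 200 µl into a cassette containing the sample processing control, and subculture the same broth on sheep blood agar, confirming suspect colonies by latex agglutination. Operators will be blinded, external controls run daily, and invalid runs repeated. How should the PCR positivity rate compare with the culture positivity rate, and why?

Your two methods share a broth, so what matters is whether any step treats them differently. Stuart or Amies medium may lose some viable GBS during delays, but that reduces enrichment for both. Carried-over agar, charcoal or mucus could inhibit PCR, but dilution and cassette extraction make this minor, and the processing control flags substantial inhibition. Vortexing disperses chains, helping both methods, while its aerosols should be harmless with capped tubes and filter tips.

Lim broth's colistin and nalidixic acid suppress Gram-negative organisms but spare enterococci, which can outgrow GBS. Blood agar then supports those competitors and makes nonhaemolytic GBS easy to overlook, and latex only tests colonies you pick. These losses fall mainly on culture.

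Could that mixed flora also give false PCR signals? It would need to match GBS-specific primers closely enough to amplify, and to do so in several of your 400 broths to shift the rate. That is unlikely with a validated assay.

Expect PCR positivity to be modestly higher, by roughly two to five percentage points, with nearly all culture positives detected. PCR samples more broth and detects overgrown, nonhaemolytic or nonviable GBS. Most PCR-only results should be real, which you can check by selective reculture or a second-target PCR.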